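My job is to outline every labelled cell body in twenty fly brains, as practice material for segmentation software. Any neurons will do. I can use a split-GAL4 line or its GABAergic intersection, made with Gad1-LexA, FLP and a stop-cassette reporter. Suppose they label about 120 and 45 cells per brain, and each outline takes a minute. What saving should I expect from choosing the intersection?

I'm about to subtract counts from two differently labelled sets of animals. Such a difference describes a leftover population only if one set of cells lies inside the other. Flip-out intersections can apparently label cells beyond the counted parent pattern, for unknown reasons, so 75 could understate how many parent neurons the intersection leaves out.

But does my answer depend on which neurons these are? I'm estimating labour, and any neuron is acceptable. Even if all 45 lay outside the parent pattern, they would still take 45 minutes to outline, against 120. Outside labelling may well occur here, and it can't change that difference.

So I'll simply subtract. I expect to save 75 minutes per brain, or 25 hours over the twenty, and I'll book 15 hours for the intersection.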